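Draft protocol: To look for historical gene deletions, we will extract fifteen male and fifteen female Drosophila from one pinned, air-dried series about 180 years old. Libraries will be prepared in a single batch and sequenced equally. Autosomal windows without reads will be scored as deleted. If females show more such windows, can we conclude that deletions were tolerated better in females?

Comments: A batch effect would be the standard objection, but all libraries are made together. However, you are treating absence as evidence across bodies of different sizes. Larger bodies may decompose further before drying, and sequence lost after death can resemble sequence never inherited. Females are the larger flies, so their gaps could create a false difference in tolerance.

Weak libraries can come chiefly from females despite their extra tissue, while 1 mg males can perform well. Preservation apparently dominates, although the mechanism is untested and other groups' experience is mixed. Add these steps before drawing a conclusion.

1. Confirm sex from the ratio of X to autosomal depth, about 1 in females and 0.5 in males.
2. Check whether insert length and autosomal coverage differ by sex in this series.
3. Hold most spare sequencing for females, and top up genomes under 10× depth or 80% breadth where unique molecules remain.
4. Score deletions only in genomes passing both thresholds, comparing the sexes at matched depth and insert length.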